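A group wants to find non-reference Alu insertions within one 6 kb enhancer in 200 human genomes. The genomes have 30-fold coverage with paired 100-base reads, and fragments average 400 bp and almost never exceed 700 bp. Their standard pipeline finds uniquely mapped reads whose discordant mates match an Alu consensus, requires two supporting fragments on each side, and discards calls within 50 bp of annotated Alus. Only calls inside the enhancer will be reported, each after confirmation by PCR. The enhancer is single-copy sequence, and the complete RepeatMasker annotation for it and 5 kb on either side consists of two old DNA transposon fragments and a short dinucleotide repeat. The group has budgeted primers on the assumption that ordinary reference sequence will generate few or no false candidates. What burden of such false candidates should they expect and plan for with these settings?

Reference sequence produces false Alu candidates mainly when an ordinary fragment has one end in unique DNA and the other in an Alu that is already there. The repetitive end may be mapped to another copy, so the pair looks discordant and its mate matches the consensus. A 50 bp exclusion zone gives little protection against this, because fragments of 400 to 700 bp can anchor hundreds of bases from the element. In Alu-rich DNA, that mismatch could add substantially to a primer bill.

Here, however, such a fragment would need a reference Alu within about 700 bp of the enhancer. The annotation shows none inside it or for 5 kb on either side, roughly seven times the reach of the longest usual fragments. Widening the exclusion zone would therefore remove nothing. The old DNA transposon fragments are unrelated to Alu and should not match its consensus. The dinucleotide repeat might disturb local alignment, but it cannot supply Alu sequence to the mates. Because the enhancer is single-copy, there is also little opportunity for anchors to be misplaced from a paralogue with an Alu beside it.

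Chimeric molecules formed during library preparation can join any locus to an Alu, and 200 genomes will probably contain some. Their junctions are scattered, though, whereas a call needs two fragments on each side of the same position. Independent chimeras should seldom meet that requirement in just 6 kb, even across this cohort. A real heterozygous insertion at 30-fold coverage should usually meet it comfortably. Any rare accidental cluster would then fail the PCR confirmation already planned.

The group should expect essentially no false candidates from ordinary reference sequence, with perhaps an occasional library artefact across the whole set. The first expectation is firm, since it follows from the annotation and fragment lengths, while the second depends somewhat on library quality. The primer budget is reasonable, and the analysis should go ahead with the present settings.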